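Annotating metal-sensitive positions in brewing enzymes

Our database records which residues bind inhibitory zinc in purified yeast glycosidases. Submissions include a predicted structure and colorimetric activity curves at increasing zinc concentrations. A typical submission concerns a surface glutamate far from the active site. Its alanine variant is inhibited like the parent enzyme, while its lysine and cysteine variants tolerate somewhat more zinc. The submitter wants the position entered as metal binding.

The telling detail is that zinc inhibits just as well after alanine has removed the supposed binding group. Handle such submissions as follows.

1. Enter "unnecessary for inhibition, contact in doubt". Avoid outright exclusion, because a site can sometimes manage with one ligand fewer.
2. Record the lysine and cysteine effects without upgrading the entry. An added positive charge can work remotely, and a new thiol can bind zinc where the glutamate never did.
3. Verify folding and activity, since damaged enzymes give misleading curves.
4. Request titrations from submicromolar to millimolar zinc, including the parent and a variant lacking an essential ligand. This separates the regulatory site from weak background inhibition.
5. Revisit the prediction and test other candidates with alanine, because a misplaced loop may hide the real ligand.
6. Seek a zinc-bound structure before entering "metal binding", as activity alone cannot show a contact.

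The evidence behind this rule is limited and differs among labs, so use steps 5 and 6 to check it for each enzyme. Buried or catalytic sites may behave differently.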